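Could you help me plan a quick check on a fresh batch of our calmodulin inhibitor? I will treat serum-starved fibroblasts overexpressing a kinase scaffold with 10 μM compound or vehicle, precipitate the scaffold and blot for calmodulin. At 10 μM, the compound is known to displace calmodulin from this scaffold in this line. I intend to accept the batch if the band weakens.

Your criterion is sound. Expecting a weaker band misleads when a drug spares resting binding but prevents a stimulus from removing it, as CGS9343B does in EGF-treated fibroblasts overexpressing KSR1. Your compound already has an established displacing action in these cells at this dose, so less complex is the right prediction.

Lyse and wash with 1 mM calcium, include an IgG control, and divide each calmodulin signal by the precipitated scaffold signal. Accept the batch if that ratio falls reproducibly below the vehicle value.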